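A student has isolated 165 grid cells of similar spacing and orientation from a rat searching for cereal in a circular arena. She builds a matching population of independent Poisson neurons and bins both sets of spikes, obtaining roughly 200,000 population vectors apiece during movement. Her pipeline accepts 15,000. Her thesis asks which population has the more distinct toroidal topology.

She should analyze both populations twice, once with the 15,000 vectors of highest mean activity and once with 15,000 random vectors, keeping later processing identical.

**Why is one random draw from each insufficient?**

Random selection favors the model. It strengthens the Poisson torus while drastically weakening the recorded one, and high-activity selection favors the recording instead. Busy moments probably reflect dependable oscillation peaks in the rat, but accidental surplus spikes in the model.

**Which control should she include?**

She should multiply every simulated rate by the same rectified sum of cosines, normalized to a mean of one. Her spike spectra supply the frequencies, typically near 4 and 8 Hz. Under the two rules, this population should behave like the real cells. Merely raising firing rates will not achieve that.

**What should she conclude if the winner switches?**

After about 20 simulations and draws, she should present the switch as a finding, showing all three populations under both rules. A poor barcode under a population's unfavorable rule cannot establish that it lacks a torus.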